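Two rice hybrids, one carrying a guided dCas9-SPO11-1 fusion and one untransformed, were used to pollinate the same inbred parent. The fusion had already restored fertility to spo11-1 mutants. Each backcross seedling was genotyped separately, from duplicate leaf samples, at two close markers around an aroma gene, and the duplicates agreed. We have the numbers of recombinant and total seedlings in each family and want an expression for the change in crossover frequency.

Each seedling receives one gamete from the hybrid. If that gamete is recombinant with probability r, and false calls occur at rate b, the expected observed fraction is approximately r + b.

In digital PCR of pollen nuclei, b can be as large as r and must be measured with mixed parental pollen. Here each gamete has become a plant with a reproducible genotype, so b is negligible and the usual estimate holds.

With k recombinants among n seedlings, r is therefore estimated by k/n. Labelling the test family 1 and the control 0 gives the fold change R = (k₁/n₁)/(k₀/n₀). Rare counts are nearly Poisson, so ln R has variance of about 1/k₁ + 1/k₀, and the 95% limits are R × exp(±1.96√(1/k₁ + 1/k₀)).

An intronless cDNA fusion would raise doubts about activity, which is why rice constructs use the genomic gene, but this fusion has already shown rescue. Report R directly. Because stimulation has been inconsistent between laboratories, check any increase in another generation.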